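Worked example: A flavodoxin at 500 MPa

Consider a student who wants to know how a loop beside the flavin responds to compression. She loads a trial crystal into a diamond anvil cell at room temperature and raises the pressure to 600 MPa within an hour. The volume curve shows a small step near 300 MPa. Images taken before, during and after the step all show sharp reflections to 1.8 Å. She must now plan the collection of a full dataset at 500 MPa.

A step in the volume curve suggests a structural transition, and the practical question is whether the lattice survives it. Some crystals lose diffraction when pushed steadily through such a change, apparently because neighboring molecules end up in different conformations. For those crystals, it is worth spending a night well below the transition before continuing.

Here the reflections stayed sharp across the step and beyond the target. The lattice evidently keeps pace with an ordinary ramp, so the standard procedure is appropriate and no overnight pause is called for.

The student should load a fresh crystal in the same medium and compress it to 500 MPa at the same rate. She should take short exposures until successive cell dimensions agree, confirm that the pressure is steady, and record the full dataset. Two further structures, one at ambient pressure in that medium and one just below the step, will let her distinguish gradual compression from the change at the transition. Difference maps around the flavin will then show whether the loop takes part.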